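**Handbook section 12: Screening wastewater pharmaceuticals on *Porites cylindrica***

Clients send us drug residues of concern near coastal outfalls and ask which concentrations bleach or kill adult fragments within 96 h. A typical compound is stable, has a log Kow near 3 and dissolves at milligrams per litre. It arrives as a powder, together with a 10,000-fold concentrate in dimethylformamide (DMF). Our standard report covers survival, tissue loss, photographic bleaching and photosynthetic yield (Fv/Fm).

Diluting that concentrate leaves 100 µL/L DMF in the vessel, and nothing in our standard report records behaviour. Although this is the customary limit, lower doses can make *Montipora digitata* extrude its mesenterial filaments (digestive threads) within 96 h. Our reported endpoints can miss DMF stress in that coral at fifteen times the limit, so an ordinary solvent control offers little assurance.

1. **Start from the powder.** Stir an excess in seawater, in glass, for a minimum of 48 h at test temperature. This matters most, because it eliminates solvent stress.
2. **Settle for at least an hour and collect the central 80% by glass pipette.** This avoids floating and sunken particles.
3. **Dilute with seawater according to a pilot.** The saturated stock is the highest possible dose, and bleaching may need far less than death does.
4. **Use six fragments per group, each in its own vessel.** Include seawater controls for background change, and 80 µg/L CuCl₂ controls, which should bleach without dying or losing Fv/Fm. Confirm that copper dose for *Porites*.
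5. **Renew at 48 h and analyse fresh and old solutions.** Losses above 20% require more frequent renewal to keep exposure steady.
6. **Compute 100 × measured/nominal.** Outside 80–120%, report mean measured concentrations, since an unnoticed shortfall makes a drug seem safer.
7. **Conclude from the lower of the LC50 and bleaching EC50.** Measure bleaching as greyscale brightness gain in standardized photographs, so that lighting does not bias it.
8. **Where DMF cannot be avoided, equalize it at about 6 µL/L or less.** Examine solvent and seawater controls under the stereomicroscope for extruded filaments and deep polyp retraction. If DMF increases either, lower it and report possible confounding. The target comes from one *Montipora* clone and is not proven safe for any species.
9. **Refer very hydrophobic or unstable compounds for separate planning.** They may require passive dosing or flow-through exposure to maintain concentrations.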